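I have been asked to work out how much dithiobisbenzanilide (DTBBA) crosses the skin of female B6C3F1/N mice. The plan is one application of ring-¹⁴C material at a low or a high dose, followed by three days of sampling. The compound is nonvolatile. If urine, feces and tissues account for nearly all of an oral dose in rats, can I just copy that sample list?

No, I need the breath too. These mice exhale a few percent of an oral or intravenous DTBBA dose as ¹⁴CO₂, while rats exhale almost none. Since I get absorption by addition, anything I fail to catch lowers my answer.

I can't take the oral figure as a ceiling, either. At a low skin dose, CO₂ can make up about a quarter of the label counted as absorbed, though the measurements behind that are few and scattered.

So each mouse gets a steel mesh guard and its own glass chamber. I'll pull the air through two isopropanol traps and then two 1 N NaOH traps, all on wet ice. Traps, urine and cage rinses come off at 4, 8, 12, 24, 48 and 72 hours, and feces daily. Trap aliquots go for scintillation counting in triplicate.

At the end I'll wash and excise the site. My absorbed dose will be excreta plus expired label plus tissues, with site skin, unabsorbed dose and total recovery listed separately. I'm booking chambers and traps for both dose groups.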